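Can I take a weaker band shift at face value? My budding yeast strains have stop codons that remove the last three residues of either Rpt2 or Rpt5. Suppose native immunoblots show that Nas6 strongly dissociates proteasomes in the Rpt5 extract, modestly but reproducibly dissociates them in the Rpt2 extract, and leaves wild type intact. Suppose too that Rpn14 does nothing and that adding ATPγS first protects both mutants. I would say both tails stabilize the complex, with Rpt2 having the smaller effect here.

Yes, that reading is sound. The time to worry about a tail comparison is when only the final residue has been removed. That is enough to sensitize yeast Rpt5, but it can leave Rpt2 looking like wild type, so a useful tail gets written off. Your stop codons remove the complete HbYX motif from both proteins. There is no partly retained motif to complicate the comparison.

Sensitivity to Nas6 reflects a weakened interface between the regulatory and core particles, and a full Rpt2 deletion does give visibly less dissociation than an Rpt5 deletion. A modest shift is therefore what you should expect. Your controls support it as well: Rpn14 shows that adding just any chaperone is insufficient, and protection by ATPγS is how the Nas6 reaction normally behaves. By immunoblotting, you also avoid underestimating assembly from peptidase activity.

Show each strain beside its untreated lane, and report that both tails contribute to stability, with loss of the Rpt2 motif causing less Nas6 sensitivity.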